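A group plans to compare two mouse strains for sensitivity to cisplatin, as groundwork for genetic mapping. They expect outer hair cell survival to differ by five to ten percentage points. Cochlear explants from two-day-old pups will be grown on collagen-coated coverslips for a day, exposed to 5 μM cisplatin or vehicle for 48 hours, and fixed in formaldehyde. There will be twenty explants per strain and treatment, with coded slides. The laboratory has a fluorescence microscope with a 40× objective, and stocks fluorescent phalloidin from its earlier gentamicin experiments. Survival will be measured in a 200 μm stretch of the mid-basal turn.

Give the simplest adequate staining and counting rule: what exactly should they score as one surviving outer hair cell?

With an expected difference of five to ten percentage points, and roughly 75 to 90 outer hair cells in your stretch, the whole effect amounts to about four to nine cells per explant. A small scoring error matters if it differs between strains.

The early steps look sound. Dissection and attachment can cost cells, and the strains may differ in starting density, but expressing counts relative to each strain's vehicle controls handles both. Coded slides limit observer bias, and a consistent mid-basal position limits the effect of the sensitivity gradient. Newly generated hair cells should contribute little over two days.

Once cisplatin enters, a hair cell can stay intact, lose its bundle but live, die and be cleared, or die and remain in place. Phalloidin works well when dead cells are promptly removed and supporting cells close the gap with a recognisable scar, as they usually do after gentamicin. Cisplatin can injure those supporting cells too, so I would not assume the same cleanup. An actin-rich cuticular plate could remain above a dead cell, while a living cell with a damaged apex could be scored as missing. You might then map differences in clearance or bundle stability.

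Adding a nuclear dye helps, but on an ordinary fluorescence microscope it is hard to tell whose nucleus lies beneath each apex, with Deiters' cells just below. A cytoplasmic hair cell marker settles that. It is not enough alone, because corpses can retain the marker as well.

I would therefore stain with anti-myosin VIIa and DAPI, leaving out phalloidin. Focusing through the epithelium at 40×, score one survivor for each continuous myosin VIIa-positive cell body in the outer hair cell region that encloses one intact nucleus, neither condensed nor fragmented. Do not require a bundle, and do not count isolated apical caps or fragments. As one precaution, have two people score a few coded, treated explants first to agree on what counts as condensed. I am fairly confident this is adequate for survival at fixation, although the bias from phalloidin alone is a risk whose size I cannot predict.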